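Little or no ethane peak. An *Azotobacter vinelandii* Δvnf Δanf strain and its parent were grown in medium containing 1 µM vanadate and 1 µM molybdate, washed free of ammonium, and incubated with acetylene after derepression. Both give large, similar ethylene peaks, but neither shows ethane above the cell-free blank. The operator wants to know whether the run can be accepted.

Most people would first inject a dilute ethane standard, and that is the right check. Confirm that ethane at 0.3% of your ethylene would be visible. Extra care is needed in rigorously Mo-depleted medium with vanadate, where this mutant can match its parent's ethylene and make about 0.6% ethane, plausibly because its NifDK accepts the vanadium cofactor. These cultures received 1 µM molybdate, however, so both strains use ordinary Mo nitrogenase. Abundant ethylene without detectable ethane is expected. If the standard shows up, accept the run and calculate rates as usual.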